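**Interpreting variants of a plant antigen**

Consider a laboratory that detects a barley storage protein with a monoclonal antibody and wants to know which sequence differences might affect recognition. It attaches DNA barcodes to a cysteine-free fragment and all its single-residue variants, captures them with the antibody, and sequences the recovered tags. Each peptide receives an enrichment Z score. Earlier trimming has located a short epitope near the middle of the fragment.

The customary reading treats flanks as neutral and any lowered score as a disrupted contact, but enrichment also responds to residues outside the binding site. Most flanking replacements have no characteristic direction, although a particular one may raise or lower Z considerably. Cysteine is the exception. A single added cysteine tends to reduce the signal wherever it falls, even though one might expect disulfide-linked dimers to be captured more efficiently.

The flanks should therefore be analysed first. Sort their variants by replacement amino acid, and express each score as a fraction of the wild-type score. Take the median for cysteine as the measure of its penalty, and use the scatter among the rest to judge the influence of context. Only then examine the epitope, accepting a position as critical when most replacements abolish binding.

This pattern rests on limited observations in PepSeq, and its mechanism is unproven. Check that it recurs across several flanking positions. A weak cysteine variant does not show that the corresponding folded barley protein would escape detection.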